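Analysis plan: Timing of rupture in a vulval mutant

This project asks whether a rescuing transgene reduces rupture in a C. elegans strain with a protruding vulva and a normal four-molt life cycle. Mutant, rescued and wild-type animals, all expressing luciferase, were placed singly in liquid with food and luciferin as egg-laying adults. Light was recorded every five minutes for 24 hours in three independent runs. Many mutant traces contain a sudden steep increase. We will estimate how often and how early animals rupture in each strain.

Interpretation. We will score steep increases as vulval bursting, which is known to raise the signal. That reading is unsafe when an increase replaces an expected molting dip, since it may then reflect unshed pharyngeal cuticle and calls for head microscopy of animals from the wells. These animals entered the assay as adults with molting behind them. No shedding was due, so standard rupture scoring is appropriate.

Step 1. We will exclude wells that were empty, received more than one adult, or lacked a feeding signal at the start. Exclusions will be listed by strain.

Step 2. With strain labels hidden, we will set one threshold for an abrupt increase relative to each animal's preceding baseline. It must exceed ordinary feeding fluctuations and will apply to all wells.

Step 3. The first reading above that threshold will define the rupture time, measured from loading. Animals with no event will be censored at 24 hours. Animals that lose their signal without an increase will be listed separately and censored at that point.

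Step 4. The routine end-of-run plate inspection will be used to note tissue extruded through the vulva, and any disagreement with the trace calls will be reported.

Step 5. We will plot Kaplan-Meier curves of the fraction remaining intact and compare mutant with rescued animals by a log-rank test stratified by run. Wild type will provide the background rate.

Step 6. We will report the estimated fraction ruptured by 24 hours with its 95% confidence interval, together with age at loading, medium, food and temperature.

Decision. Less frequent or later rupture in the transgenic strain, consistent across runs, will be taken as rescue. The conclusion will apply to animals that were intact at loading and kept in liquid during the recorded period.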